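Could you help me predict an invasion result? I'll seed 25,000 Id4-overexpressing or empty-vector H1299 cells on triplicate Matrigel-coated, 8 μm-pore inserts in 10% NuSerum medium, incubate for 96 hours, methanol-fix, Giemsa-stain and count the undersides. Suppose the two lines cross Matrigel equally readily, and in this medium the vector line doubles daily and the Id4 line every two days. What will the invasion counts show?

The underside count includes both the cells that crossed and their descendants, and 96 hours allows plenty of division. The vector line can double four times, a 16-fold increase, while the Id4 line doubles twice, a fourfold increase. Unrestricted, your 25,000 cells would become 400,000 and 100,000. Division above the membrane supplies more potential invaders, and division below multiplies those that have arrived. With equal crossing rates per cell and growth continuing on both sides, the counts would differ about fourfold regardless of when cells crossed.

Crowding could narrow that gap. Assuming 24-well inserts of about 0.3 cm², the upper surface holds very roughly 50,000 to 100,000 cells, so the vector line could fill it in one or two days and the Id4 line in two to four. Growth on top would then slow, and the supply of invaders would become more similar. To erase the difference, however, growth would also have to stop underneath. The initially sparse cells there have room and fresh medium, and a cell crossing at 24 hours can yield eight vector descendants but only about three Id4 descendants. The counts would probably converge only if the undersides also approached confluence.

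Expect the Id4 inserts to show fewer cells, roughly a quarter to a half of the vector count, with crowding pushing the result toward the smaller difference. This would look like a 50 to 75% suppression of invasion even though the lines invade equally well.

To measure invasion itself, shorten the assay to about 16 to 24 hours and measure cell numbers in parallel under the same conditions. Even 24 hours leaves a growth bias of up to about 1.4-fold, so correct for it or block division in both lines with a mitomycin C dose checked to preserve viability and movement.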